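Ultrafiltration keeps more than the sulfated sugar polymer that one wants from diatom medium. I have been reading that the enzymes used to detect this polymer can give no signal until it is further purified, possibly because other retained polymers inhibit them.

My other reading concerned blood cultures. Steps that remove human cells can leave DNA preparations that shut down nanopore sequencing, probably because contaminants come along. In either case, an empty result may say more about the preparation's other contents than about the target.

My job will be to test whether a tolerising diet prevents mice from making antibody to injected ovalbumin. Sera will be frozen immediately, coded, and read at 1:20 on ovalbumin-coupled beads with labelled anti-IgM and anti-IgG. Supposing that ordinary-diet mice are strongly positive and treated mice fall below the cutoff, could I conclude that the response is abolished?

That would be a claim of absence from an unpurified sample, where bystanders can smother a small signal. Antibody matches the polymer or DNA, and complement matches the suspected inhibitors. It could hide a reduced response while leaving the large control response visible. I would then mistake partial tolerance for complete tolerance.

Complement can take bead signals down two- to tenfold. I can't avoid it by dropping a preparation step, since it comes from the mouse, and diluting may uncover abundant IgG while still missing scarce IgM. So I'll heat aliquots at 56°C for 30 minutes and test at 1:20, with cutoffs from about 25 identically heated naive sera. Published experience is mixed, so unheated aliquots with their own cutoffs will run alongside to show whether it matters here. If treated mice stay negative both ways, I'll write "not detected under these conditions".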